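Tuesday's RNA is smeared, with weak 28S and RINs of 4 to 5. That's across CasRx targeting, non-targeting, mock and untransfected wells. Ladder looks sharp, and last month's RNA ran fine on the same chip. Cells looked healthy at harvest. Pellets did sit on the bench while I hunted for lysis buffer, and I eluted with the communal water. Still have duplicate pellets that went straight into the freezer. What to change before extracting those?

Get the pellets into lysis buffer before they thaw, and replace the water. The bench delay is the likeliest cause, followed by RNase in the communal bottle. Degradation in untransfected wells points away from CasRx, and your old RNA clears the chip.

1. Set up first, with a clean bench, filter tips, fresh tubes and unopened nuclease-free water. If you use RLT, add 10 µL of beta-mercaptoethanol per mL.
2. Keep pellets on dry ice, add buffer directly (350 µL RLT or 1 mL TRIzol for up to five million cells), and homogenise immediately, since thawing releases RNases.
3. Extract one untransfected pellet first, ideally alongside fresh cells lysed in their well. Keep the eluates on ice, and proceed with the rest if the RIN is 8 or higher.
4. To test the water, incubate some of last month's RNA in communal or fresh water for an hour at 37°C, then run both. Smearing only with communal water implicates the bottle, so warn the lab.

If only the frozen pellet gives poor RNA, the damage probably occurred during harvest or freezing, so repeat the experiment and lyse directly in the wells. If the fresh cells fail too, replace the extraction reagents. Don't use Tuesday's RNA to quantify knockdown, because uneven degradation can distort the ratios.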